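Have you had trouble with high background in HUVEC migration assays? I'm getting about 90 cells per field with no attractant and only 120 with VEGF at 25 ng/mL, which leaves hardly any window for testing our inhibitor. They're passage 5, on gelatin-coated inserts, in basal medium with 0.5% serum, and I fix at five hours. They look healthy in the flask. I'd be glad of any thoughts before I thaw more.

High background is common with HUVECs, and I'd first suspect residual stimulation from growth medium, helped by the serum. Rest them for four hours in supplement-free basal medium with 0.5% serum, wash off the trypsin neutraliser, then compare 0.1% BSA with your current serum in both chambers. Try about 30,000 cells per 6.5 mm insert and fix at four hours.

Weak VEGF is the other main suspect. Test a fresh aliquot at 10, 25 and 50 ng/mL alongside complete growth medium. A strong response only to complete medium points to the VEGF or its receptor, which gentle detachment helps preserve.

Passage 5 is normally fine, so thaw earlier cells only if that plate stays flat. Aim for at least twofold stimulation before testing the inhibitor.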